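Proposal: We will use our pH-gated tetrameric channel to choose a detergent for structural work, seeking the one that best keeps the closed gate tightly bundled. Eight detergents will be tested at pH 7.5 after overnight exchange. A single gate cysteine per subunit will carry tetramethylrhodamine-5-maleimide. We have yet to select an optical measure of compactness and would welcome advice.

Review: You are selecting for rigidity, which affects how attached probes can orient. A reporter that must settle flat against its neighbour may perform worst in the firmest structure, despite the short distance.

That matters if you choose rhodamine's convenient 520 nm dimer band. With so short a tether, it can increase when a gate loosens, probably because the dyes can then align. Whether detergents do this is untested, but picking the strongest band might select your least compact sample.

Rank by homo-FRET instead, the transfer between identical dyes that depolarizes emission. Split one sparsely labeled stock (0.05 dye per subunit) and one heavily labeled stock (0.5) among the detergents, and look for the largest additional depolarization at heavy labeling. Compare detergents directly only where sparse anisotropy and mean lifetimes agree, since tumbling and quenching also matter. Include an acid-opened reference, and report A520/A554 simply as an empirical indicator of state.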